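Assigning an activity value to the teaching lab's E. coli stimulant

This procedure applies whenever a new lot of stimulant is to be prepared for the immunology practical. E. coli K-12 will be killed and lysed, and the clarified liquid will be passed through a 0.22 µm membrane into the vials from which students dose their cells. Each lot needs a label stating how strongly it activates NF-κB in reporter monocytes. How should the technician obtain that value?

The students will use this reagent after it has been filtered, so the filtrate is the material to measure. Filtration can hide activity when a result is meant to describe an unfiltered preparation. For example, supernatant from Pseudomonas aeruginosa killed with the lysin GRC-ML07 loses its NF-κB signal on passing through a 0.22 µm filter. Here the label describes only the contents of the vial, and anything left on the membrane has no bearing on it.

1. Filter and dispense the lot as usual. Take test samples from finished vials, because these have had the same handling as the ones the class will receive.
2. Spread 100 µL on Mueller–Hinton agar and incubate overnight at 37 °C. Accept the lot only if no colonies grow, as live contaminants would confound the assay.
3. Seed 50,000 reporter monocytes per well in 180 µL. A fixed cell number helps keep values comparable between lots.
4. Add 20 µL of the reagent to replicate wells, both neat and in serial dilutions. The dilutions show where the response is unsaturated.
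5. Set up wells with buffer alone and with any lysis enzyme alone. These establish the baseline and reveal stimulation from the preparation reagents.
6. Incubate for 20 hours, then measure the reporter signal and cell viability. Dying monocytes can make an active lot appear weak.
7. Choose an unsaturated dilution with healthy cells, and divide its mean signal by the mean buffer signal. This gives the fold activation that students should expect at that dilution.
8. Record the membrane type on the lot sheet, since it is part of how the reagent is made. Write the fold activation and dilution on the label as the activity of the filtered reagent, and release the lot on that value.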